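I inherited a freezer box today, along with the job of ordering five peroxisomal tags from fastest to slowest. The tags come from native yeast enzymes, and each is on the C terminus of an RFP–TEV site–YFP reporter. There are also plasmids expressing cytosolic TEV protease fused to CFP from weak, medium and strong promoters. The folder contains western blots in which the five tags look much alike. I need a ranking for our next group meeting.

I need to measure where the RFP ends up. Cutting before import strands it in the cytosol, whereas cutting afterward leaves it in the peroxisome. Both events give the same bands. Peroxisomes import folded proteins with their partners, so the protease can probably come along and keep cutting. That entry is inferred, but it means these blots could conceal a tenfold difference. Better quenching would not help, because the cutting would already have happened in the living cell.

First, I will pair each tag with each promoter and use CFP to confirm matched protease levels. I will dilute overnight cultures 50-fold into synthetic glucose medium and shake them for six hours at 30 °C. Then I will image live cells on the confocal with a 100× objective, identical settings and no saturated pixels.

My controls should show punctate RFP without protease, and diffuse RFP without a tag or without the import receptor. A cytosolic pool in the protease-free strain would mean import is incomplete or saturated.

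I will locate peroxisomes with YFP, since it keeps the tag either way. After subtracting background, I will divide mean peroxisomal RFP brightness by mean cytosolic brightness to get B.

Brightness reflects concentration, so I must weight it by volume. The fraction imported before cleavage is f = Bv/(Bv + 1 − v), where peroxisomes occupy a share v ≈ 0.0085 of the cell. Even spots ten times brighter than the cytosol would hold only about 8% of the RFP.

Finally, I will rank by f, highest first, at one protease level that leaves measurable RFP in both compartments. Fast tags may need the strong promoter. I will call the fractions approximate, since peroxisomes are near the diffraction limit and I am treating everything else as cytosol. The order holds if the strains share v. If peroxisome abundance differs, I will re-estimate v as mean peroxisome volume times number per unit cell volume.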